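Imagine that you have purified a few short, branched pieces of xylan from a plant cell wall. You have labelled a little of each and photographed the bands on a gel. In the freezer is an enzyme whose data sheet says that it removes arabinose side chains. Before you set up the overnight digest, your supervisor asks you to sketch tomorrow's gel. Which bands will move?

Most of you will look up the linkage, see that the enzyme cuts it, and move every band that contains it. But you must also look one xylose to the left and one to the right. If both are bare and the arabinose has no sugar capping it, draw a shift with GH62. If either carries arabinose or glucuronic acid, draw that band where it started. The neighbour possibly just gets in the way, and even a whole day with plenty of enzyme can leave the bond intact.

GH51 can still remove that arabinose, so set up three tubes: one untreated, one with GH62 and one with GH51. Movement with both enzymes suggests an arabinose standing alone. Movement with just GH51 suggests one with company. No movement could mean a cap, no arabinose or dead enzyme, which is why you also digest a known substrate. Actual positions need NMR or tandem mass spectrometry.

This rests on few enzymes, and laboratories disagree, so try yours on known spaced and clustered substrates before trusting your sketch.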